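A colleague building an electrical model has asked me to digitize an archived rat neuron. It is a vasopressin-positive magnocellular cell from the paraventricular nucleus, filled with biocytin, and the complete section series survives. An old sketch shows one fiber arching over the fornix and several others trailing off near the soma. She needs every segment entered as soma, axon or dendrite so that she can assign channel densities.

I cannot default those unfinished fibers to dendrite, because this cell type may have several axon-like processes, and she would give them the wrong channels. I will verify each origin through focus and trace to the end, searching past myelinated tracts where label may resume. A course toward the median eminence, long untapered travel or extensive fine beaded branching will count as axon-like, but beading alone will not. Independent origins, collaterals and ambiguous twigs get separate tallies. The anatomical evidence is slim, so she should model doubtful processes both ways.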